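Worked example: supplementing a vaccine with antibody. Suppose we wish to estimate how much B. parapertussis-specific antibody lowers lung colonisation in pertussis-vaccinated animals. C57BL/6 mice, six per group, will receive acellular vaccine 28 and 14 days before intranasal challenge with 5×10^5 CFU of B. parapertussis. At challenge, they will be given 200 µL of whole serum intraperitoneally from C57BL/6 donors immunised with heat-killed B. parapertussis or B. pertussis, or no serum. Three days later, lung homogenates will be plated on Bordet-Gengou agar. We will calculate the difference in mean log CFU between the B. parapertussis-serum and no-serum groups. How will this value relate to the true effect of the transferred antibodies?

Let's start with what the plate counts, which is viable bacteria or clumps that survive both the mouse and our processing. Our subtraction captures everything the serum injection does, so we need to ask what we would see if it contained no useful antibody.

We would still be transferring complement, albumin and other serum proteins. Could those lower the count? The recipients already have a complete complement system and roughly a millilitre of plasma. We are adding 200 µL from the same inbred strain, once, into the peritoneum, from which it is absorbed gradually while its complement turns over. To matter, that small top-up would have to produce a severalfold change in lung burden over three days, which is unlikely in mice with no deficiency to correct. Specific antibody is different, because the acellular vaccine supplies little that binds this organism well, so the transfer adds something they lack.

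We also have a useful check in the B. pertussis-serum group, which receives the same volume of ordinary serum components from similarly immunised donors. If it sits near the no-serum group, a nonspecific effect is negligible. A modest drop there could simply reflect cross-reactive antibody.

Could transferred antibody instead kill or clump bacteria after we grind the lungs? It has already been diluted through the mouse, and we dilute it again in homogenising and plating. With cold samples plated promptly, we would expect little killing, and residual clumping should be small beside a reduction of a log or so.

So we should expect the calculated difference to be a fair estimate of the true effect of the transferred antibodies, most likely a negative value reflecting lower colonisation, with no substantial bias from the rest of the serum. It applies to this antibody dose, given at challenge to vaccinated mice and measured on day three.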